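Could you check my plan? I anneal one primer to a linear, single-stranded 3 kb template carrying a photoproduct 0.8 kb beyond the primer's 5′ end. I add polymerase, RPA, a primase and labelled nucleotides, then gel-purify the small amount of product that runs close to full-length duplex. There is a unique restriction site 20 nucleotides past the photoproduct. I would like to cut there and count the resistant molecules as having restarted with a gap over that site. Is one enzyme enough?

Yes, one is enough here. A single nearby cut misleads when a replication fork copies both parental strands. Labelled lagging-strand daughters can then survive a cut about 20 nucleotides past the lesion and be counted as restart, which calls for additional sites out to roughly 85 nucleotides. Your template is a primed single strand, so there is no lagging-strand daughter. Cutting farther out would only sacrifice real products with shorter gaps.

Go ahead as planned:

1. Digest the purified product with your duplex-specific enzyme, keeping an uncut aliquot. Digest fully copied, undamaged template alongside it to show that cleavage is complete.
2. Run a native gel, and divide the resistant band's signal by that of the uncut band.
3. Run the resistant material on a denaturing gel. Expect a 0.8 kb stalled strand and downstream product of up to 2.2 kb minus the gap.
4. Confirm that the downstream product requires primase.

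Report the result as molecules with a gap over the site. Restart closer to the lesion will be missed.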